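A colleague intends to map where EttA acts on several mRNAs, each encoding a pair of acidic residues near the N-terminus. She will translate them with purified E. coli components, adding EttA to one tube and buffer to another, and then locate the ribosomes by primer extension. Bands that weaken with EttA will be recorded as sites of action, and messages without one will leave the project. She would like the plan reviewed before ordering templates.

A quick reading of this gel could list real targets as negatives. In purified E. coli reactions, some acidic motifs make protein output respond to EttA without giving any toeprint in its absence. The aceB site is invisible in both of the proposed lanes. The mgtL band appears when active EttA is added, so her scoring rule would discard that one too.

The essential change is a third treatment with ATPase-deficient EttA-EQ2, which reveals both sites. I suggest this procedure.

1. Confirm that EttA raises reporter output for each message, because an early acidic pair is not enough to make a target.
2. Order a matching template with both acidic residues changed to Asn or Gln.
3. Prepare EQ2, allowing for the growth arrest it causes in the producing cells.
4. Assemble PURExpress ΔRibosome reactions with 1 µM mRNA and 2 µM EttA-free ribosomes. Treat both versions of the template with buffer, 5 µM active EttA or 5 µM EQ2.
5. Add a separate reaction with retapamulin or thiostrepton to mark the start codon. EQ2 traps initiating ribosomes independently of the motif, and that band must not be scored.
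6. Incubate for 15 minutes at 37 °C, extend the primer, and resolve the products beside a sequencing ladder.
7. Assign a band to the motif only if it vanishes on the neutralised template. It can fall at a neighbouring codon.

She should try one responsive message and its partner first. If buffer gives a native-only band that active EttA clears, that message needs no further EQ2 lanes. Otherwise she should look for the native-only band with EQ2. If she sees only initiation, less EQ2 is the first thing to try, although it is not known to help, and aceB should run alongside as a positive control.

I recommend ordering the paired templates and removing the rule that drops messages for blank lanes.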